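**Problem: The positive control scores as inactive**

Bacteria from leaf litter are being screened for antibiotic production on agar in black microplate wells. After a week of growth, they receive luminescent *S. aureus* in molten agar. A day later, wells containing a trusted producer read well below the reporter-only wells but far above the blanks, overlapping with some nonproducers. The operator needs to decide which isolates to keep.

Most people first raise the cutoff until the control passes. This lets in nonproducers that dim the reporter through competition, and it leaves the likely fault untouched.

**Likely cause:** Reporter cells are surviving along the well wall, apparently because the antibiotic penetrates agar poorly. Even a hundredth of the normal light keeps the total well above background. Image the plate and look for bright circles with dark centers.

**Remedy:** Repeat with a liquid reporter suspension. Dilute a log-phase culture at 5 × 10^7 CFU/mL by 1:100 in nutrient broth, and give each well 100 µL. Hold the plates at 30°C in high humidity for 24 hours, rereading at 48 to catch slow producers. Lower overall brightness is normal.

Keep the cutoff strict. A well passes only if it does not exceed the mean of reporter-free blanks by more than four of their standard deviations.

**Verification:** Across triplicates, the producer should pass and the nonproducers should fail. Softer agar is an untested substitute and would need the same check. Confirm any new hits with an independent assay.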